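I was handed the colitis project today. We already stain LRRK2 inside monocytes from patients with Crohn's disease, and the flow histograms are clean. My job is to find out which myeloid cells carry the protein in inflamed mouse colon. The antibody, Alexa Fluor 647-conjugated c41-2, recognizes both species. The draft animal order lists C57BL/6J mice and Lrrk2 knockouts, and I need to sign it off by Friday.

That order needs another line. Our patient histograms tell me little about sensitivity in mice, whose cultured macrophages hold about a fifth as much LRRK2 as human ones. Wild types could sit right on the knockout peak, and another clone would face the same shortage of protein.

I will order JAX 012466 as my measurement group. These BAC transgenics overexpress normal mouse Lrrk2 from its own promoter, bringing macrophages to roughly human levels. Knockouts stay in every run, and a few nontransgenic littermates will tell me whether native protein is visible.

Before inducing colitis, I will titrate on fixed, permeabilized splenocytes for the best separation of transgenic from knockout live CD45-positive, CD11b-positive cells. If only transgenics separate, native protein is below my detection limit. If nothing separates, my staining needs work. For each colon population, I will subtract the matching knockout median from the transgenic median.

Support for this approach is limited, so colon gets its own pilot. I must report the results as overexpression, which could change the inflammation itself. For native levels, I will immunoblot sorted cells.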